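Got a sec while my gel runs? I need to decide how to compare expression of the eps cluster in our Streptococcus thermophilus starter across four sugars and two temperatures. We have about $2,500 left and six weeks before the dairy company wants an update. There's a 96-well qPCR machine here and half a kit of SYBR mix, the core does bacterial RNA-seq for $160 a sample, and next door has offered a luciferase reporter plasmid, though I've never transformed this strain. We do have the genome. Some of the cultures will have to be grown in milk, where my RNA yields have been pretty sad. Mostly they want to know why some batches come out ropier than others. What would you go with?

I'd use RT-qPCR and measure ropiness in the same cultures. Eight conditions in triplicate would cost $3,840 by RNA-seq, and getting the reporter into an untested strain could eat your six weeks.

- Spend the first two weeks on extraction and primers. Genes in one operon can respond differently, so cover each role with epsA, epsC, the priming glycosyltransferase (usually epsE), a later glycosyltransferase, the polymerase and the flippase. Test three reference genes to keep the best two.
- Grow and extract the 24 cultures in weeks three and four, harvesting at matched pH, around 5.5, because growth rates will differ. Run the qPCR in week five and report each gene separately.
- For milk, stabilise samples promptly, disperse the casein with trisodium citrate at about 2% final, then pellet cold, wash and bead-beat in TRIzol.
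- Record thread length, viscosity, EPS yield and cell counts at a common final pH. Ropiness also depends on polymer size and acidification, so expression may not track it.

Allow roughly $1,400 for primers, extraction, reverse transcription and more SYBR. Check growth on each sugar first, since many strains barely use galactose.

If ropiness differs but these genes don't, other eps genes or growth stages still might. To cover the remaining genes, sequence the two extreme conditions in triplicate for $960, provided that includes rRNA depletion and the core is quick enough. Ask the company now for temperature and pH logs from ropy and normal batches, which may point straight at the cause.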